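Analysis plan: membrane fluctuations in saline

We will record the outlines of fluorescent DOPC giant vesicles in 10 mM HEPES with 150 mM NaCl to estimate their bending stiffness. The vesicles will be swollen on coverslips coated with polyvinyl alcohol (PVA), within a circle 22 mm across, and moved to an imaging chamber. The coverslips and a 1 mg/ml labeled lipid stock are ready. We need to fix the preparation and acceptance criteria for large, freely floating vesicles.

Preparation will combine a sparse lipid film with release by gentle flow. At this salt concentration, vesicles grow as crowded hemispheres attached to the PVA. Tapping, which frees single spheres in low salt, would release packed clusters whose touching outlines we could not use. Sonication is excluded because it gives smaller vesicles with tubules and debris.

We will spread 5 µl of stock evenly, giving about 1.3 µg/cm², dry it under vacuum for at least two hours, and swell it in 1 ml of buffer for an hour. Without knocking the chamber, we will gently pipette 200 µl up and down just above the film. A cut tip will carry the suspension to a chamber blocked with beta-casein.

Acceptance will be judged after transfer. We will score vesicles as single, clustered or defective, and analyze only single ones of roughly 10–100 µm without visible defects. Clusters will prompt a lower lipid load, while small or tubule-filled vesicles will prompt gentler handling. The starting load rests on qualitative imaging, so our counts will guide any adjustment.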